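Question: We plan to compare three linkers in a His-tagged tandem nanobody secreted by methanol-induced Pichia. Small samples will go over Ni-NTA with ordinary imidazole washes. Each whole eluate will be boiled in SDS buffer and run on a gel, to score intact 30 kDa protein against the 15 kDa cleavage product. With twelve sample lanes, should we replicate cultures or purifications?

Best answer: Judging a purification by gel alone can mislead, since nonprotein material attached to the product comes along unseen. With Pichia nanobodies, a yellow pigment can survive these washes, and it takes something like an LDAO detergent wash to release it.

That matters when a clean lane is taken to mean a clean sample. You are only asking whether a polypeptide has been cut in two, and no eluate goes on to another use. Yellow or not, the samples will show you that.

Keep your usual washes and replicate the cultures, since proteolysis varies from flask to flask. Grow four per linker, harvest them together, and purify each once.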